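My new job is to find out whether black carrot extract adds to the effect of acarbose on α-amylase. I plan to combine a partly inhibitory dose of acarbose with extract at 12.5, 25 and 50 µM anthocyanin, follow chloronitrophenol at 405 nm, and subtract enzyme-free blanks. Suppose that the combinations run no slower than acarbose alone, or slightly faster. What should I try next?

I notice that adding the second ingredient changes the medium in which I detect the product, as well as the conditions for the enzyme. If each product molecule gives more signal in the new medium, fewer molecules can produce the same reading. My blanks would look perfectly normal, because they contain no product to be affected.

Here I could end up reporting that the extract contributes nothing, or even opposes acarbose, when it is really helping. Black carrot preparations, including HPLC isolates, can raise apparent rates at 405 nm enough to cover their inhibition. Enhanced absorbance caused by co-purified compounds is a possible explanation, but no more than that. Other labs' results are uneven, so I need to establish what our batch does.

Adding more extract to the plate won't help, since its own absorbance swamps the signal above about 50 µM. I can compare product standard curves with and without extract at matched pH, although correcting by their slopes isn't a validated remedy.

The deciding experiment will be single-injection calorimetry. I'll equilibrate 1 mM substrate at 37 °C with buffer, acarbose, extract or both, and inject enzyme to about 5 nM, adjusting that amount so that the slowest run finishes. I'll use 100 µM anthocyanin and then my plate concentrations. Added inhibition should lower the initial power and extend the reaction without much changing total heat. If only calorimetry shows it at matching doses, I'll compare the combinations that way.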